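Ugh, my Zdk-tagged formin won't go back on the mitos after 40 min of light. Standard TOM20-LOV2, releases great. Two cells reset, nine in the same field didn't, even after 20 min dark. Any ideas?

My best bet is the anchor. Plain TOM20-LOV2 can aggregate and recapture poorly even when release looks great. The formin could also be getting stuck on actin or in aggregates. Wild-type LOV2 resets within minutes, and two recovering neighbours argue against stray light.

- Compare starting brightness across the eleven cells. If the failures have more formin or less anchor, cut the formin DNA about fourfold.
- Try one minute of light on fresh cells, then 40. Failure only after 40 suggests trapping or photodamage, so also try dimmer pulses, around one second in ten.
- Look where the signal sits. Fibres, tips or puncta suggest trapping, which slow FRAP recovery would support. Mobile, diffuse signal or mitochondrial clumps point to the anchor.

Run fluorescent Zdk without formin alongside. If it resets, shorten the formin release. If either still sticks, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, perhaps only half will reset, so record twice as many cells, check each and report exclusions.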